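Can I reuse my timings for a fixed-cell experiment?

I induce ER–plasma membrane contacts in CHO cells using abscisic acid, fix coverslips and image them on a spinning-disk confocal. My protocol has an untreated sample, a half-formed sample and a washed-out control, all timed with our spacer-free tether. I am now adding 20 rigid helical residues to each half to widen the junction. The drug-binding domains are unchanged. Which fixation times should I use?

You will need new ones, with earlier samples during induction and later ones after washout. At about 0.15 nm per helical residue, your inserts add an estimated 6 nm. Expect that extension to speed formation, enlarge the patches, slow their loss and raise the level at which they settle. Your old halfway sample could be well past halfway, and your washed-out control could retain substantial contact. Neither unchanged binding domains nor a lower effective concentration predicts this.

Run a time course for both constructs at matched expression, dose and washing. Cover several hours of washout, as even a spacer-free tether can need roughly an hour to recover halfway. Segment the plasma membrane partner and calculate contact area fraction.

Fit induction with A₀ + ΔA(1 − exp(−k_on·t)) and fix your halfway sample at ln2/k_on. Fit washout with P + (A_peak − P)exp(−k_off·t), estimating P from the data and checking it with later coverslips. If P exceeds the untreated level, label that control partially recovered. That describes your observation window and does not show that the contacts are permanent.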